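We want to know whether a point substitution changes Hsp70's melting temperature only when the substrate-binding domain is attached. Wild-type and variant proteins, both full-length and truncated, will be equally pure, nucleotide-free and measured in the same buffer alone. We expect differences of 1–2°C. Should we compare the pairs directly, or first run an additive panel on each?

A small shift that depends on a domain can be a treatment's incidental effect, much as shaking plant stems in solvent can double chromosomes without any drug, possibly through stress. In ligand mapping, mere detergent can imitate a binding site this way, though labs disagree and each must check its own system.

But that requires added material which the reference lacks. Your pairs sit in identical solutions and differ only by the substitution you are asking about.

Compare them directly. Melt all four at equal concentration in replicate, subtract wild type from variant for each length, and test whether those two differences differ.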